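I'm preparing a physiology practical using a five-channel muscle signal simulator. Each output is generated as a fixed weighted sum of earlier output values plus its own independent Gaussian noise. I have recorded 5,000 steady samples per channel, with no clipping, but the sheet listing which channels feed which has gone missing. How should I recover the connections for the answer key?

Most people would try partial directed coherence, and here they would be right. Nonlinear couplings can make it report widespread false links that survive surrogate tests, but your simulator only forms weighted sums with noise, exactly as the method assumes.

Fit a multivariate autoregressive model, select its order by the Bayesian information criterion, and keep connections whose partial directed coherence is significant against at least 100 phase-randomised surrogates. Reported performance varies, so confirm that your script recovers a known network of the same record length, then write your key.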